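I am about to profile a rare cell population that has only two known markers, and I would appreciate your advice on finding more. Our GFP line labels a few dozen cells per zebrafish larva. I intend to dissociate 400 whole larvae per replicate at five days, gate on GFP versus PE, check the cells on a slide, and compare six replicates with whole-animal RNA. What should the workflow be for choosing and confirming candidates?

Check the organ of origin of your top genes, and let your two known markers tell you how far down to look. The head of the list may belong to the pancreas, with useful candidates a hundred or more places below.

Digestive cells can pass your gate and slide check through autofluorescence or faint reporter expression, and six replicates will simply collect them six times. Enrichment of a cell type's exclusive gene is about (s·x + b)/(r·x + b), with s and r its shares of sorted and reference RNA, x the expression within it, and b background. If pancreas hypothetically supplied 6% of sorted RNA and 0.3% of the reference, its enzymes would approach twentyfold. That could exceed both stress genes and true markers held down by background.

1. Sort non-transgenic siblings with identical settings. Their positive-event rate divided by that of the transgenics estimates the fraction due to autofluorescence. Narrow the gate if it is substantial.
2. Examine the transgenic gut region for weak GFP, and run qPCR for trypsin, elastase and chymotrypsinogen on a pilot sort. If they are enriched, remove the viscera or add a second label. These first two measures are sensible but unproven, so repeat the pilot to see whether they helped.
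3. Once you have the profiles, annotate the leaders by tissue. Regard a cluster of one organ's products as probable passengers, and flag whatever covaries with it. You may find none, but you need to look.
4. Locate your two markers and, provided they are tissue-restricted, choose candidates down to their ranks. Genes shared with other tissues may barely be enriched even when your cells express them.
5. Perform whole-mount in situ hybridization on candidates from across this range, because qPCR of sorted RNA cannot identify the source cell. Make enough probes that a minority succeeding will suffice, and stain stress-like candidates before rejecting them.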